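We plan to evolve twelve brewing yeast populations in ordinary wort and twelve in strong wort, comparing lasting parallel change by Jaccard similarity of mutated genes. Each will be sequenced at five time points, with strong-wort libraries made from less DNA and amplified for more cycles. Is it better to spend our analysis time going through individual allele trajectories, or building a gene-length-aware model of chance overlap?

Best answer. Your groups are handled differently in a way that could add entries to the score. When an index can't tell two sources apart, a surplus from the irrelevant one looks like a real effect. Picture memory tests have this fault: answering "new" to a near-duplicate counts as noticing a change, even when the viewer simply failed to recall the original.

Your index likewise can't distinguish an established mutation from an amplification error. Extra cycles on scarce DNA may give strong wort more private, one-off calls, inflating its denominator and suggesting less repeatable evolution.

Go through the trajectories. Mutations found at only one time point can explain an apparent difference in parallelism. Chance overlap is usually minute, so modelling it won't undo that, and a frequency cutoff passes any error that spikes above it. Flag individual mutations seen at least twice within a population, then map them to genes. Compare worts with and without the unflagged ones, and check whether their number tracks library preparation.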